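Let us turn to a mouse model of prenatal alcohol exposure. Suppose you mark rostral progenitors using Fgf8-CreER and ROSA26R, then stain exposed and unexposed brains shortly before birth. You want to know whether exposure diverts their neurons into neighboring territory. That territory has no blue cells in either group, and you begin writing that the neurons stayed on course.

White tissue cannot establish that, because neurons can arrive unlabeled. Ask first whether Cre worked efficiently and early enough, comparing tamoxifen on successive days. With the right driver, ROSA26R stains most adult forebrain neurons. Yet it seems to miss some in Fgf8-CreER and Fgf17-CreER lineages, even prenatally. That evidence is qualitative, unexplained and inconsistent across labs, so check for yourself. Repeat both groups under matched conditions with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which reports neurons but skips progenitors. If the territory now stains, your first map probably missed them.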